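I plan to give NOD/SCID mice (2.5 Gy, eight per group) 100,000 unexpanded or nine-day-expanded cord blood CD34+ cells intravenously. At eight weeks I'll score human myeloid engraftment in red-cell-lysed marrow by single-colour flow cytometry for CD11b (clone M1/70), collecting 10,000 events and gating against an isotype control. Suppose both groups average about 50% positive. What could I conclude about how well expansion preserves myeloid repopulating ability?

Scoring human engraftment by flow depends on the antibody distinguishing human cells from the mouse cells around them. M1/70 is a rat antibody against mouse CD11b that also recognizes human CD11b, so it stains myeloid cells of both species.

Would there be enough mouse cells left to matter? Yes, because NOD/SCID mice lack functional T and B cells but make plenty of granulocytes and monocytes. A dose of 2.5 Gy is sublethal, and host marrow will have recovered well before eight weeks. Roughly half or more of its nucleated cells could be CD11b-positive with no graft at all, which would account for your whole signal.

The isotype control won't reveal this, since the binding to mouse CD11b is specific, and with one colour you can't separate the species afterwards. Nor does it help that both groups share the background. Human myeloid cells partly replace mouse ones, so a good graft and a failed graft could both read about 50%.

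I'd stain with human-specific CD45, such as HI30, alongside mouse CD45 and a viability dye, then score CD33 or human-specific CD11b, such as ICRF44, within the human gate. Include irradiated, untransplanted mice to set the background, and collect around 100,000 events so that weak grafts are measurable.

From the planned stain, you couldn't conclude that expansion preserves myeloid repopulating ability, or even that either group engrafted.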